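Dear student,

Whatever we call inactive has often just been restrained, and what remains can upset an experiment. The enzyme tPA, packed inside certain freeze-dried lipid vesicles, is shielded from proteins, so people suppose that it cannot act at all. It still cuts small peptides, however, and an assay using them reports that little or none was packed. I thought of this on reading your plan.

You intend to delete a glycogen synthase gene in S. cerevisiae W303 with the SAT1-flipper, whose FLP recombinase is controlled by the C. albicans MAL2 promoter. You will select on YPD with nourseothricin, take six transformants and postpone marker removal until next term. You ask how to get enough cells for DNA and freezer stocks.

You are trusting glucose as those biochemists trust their membrane. The mechanism is quite different, but this restraint is also partial, since MAL2 leaks in our yeast. Steady loss of the marker is probably why such clones grow badly in nourseothricin broth, where you might take them for false positives. Without the drug, cells lacking the cassette could build up.

Happily, they grow on selective agar, so keep them there. Streak on YPD with 10 or 75 µg/mL nourseothricin, alongside the parent to confirm that it is stopped. Patch single colonies onto fresh selective plates, about 2 × 2 cm each, for one to two days at 28–30 °C. Then scrape some cells into water for DNA, and the rest into 15% glycerol for −80 °C.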